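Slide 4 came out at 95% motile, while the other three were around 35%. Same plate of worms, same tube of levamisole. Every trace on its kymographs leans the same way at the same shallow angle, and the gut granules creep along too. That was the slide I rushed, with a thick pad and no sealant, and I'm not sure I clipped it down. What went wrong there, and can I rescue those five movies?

The whole specimen drifted, so stationary mitochondria were scored as moving. The parallel traces and creeping gut granules give it away. Most likely the thick, unsealed pad was shrinking or settling, though the slide may also have slipped.

You can probably rescue the movies. Register them in Fiji with StackReg in Translation mode, crop the edges and rebuild the kymographs. Stationary mitochondria should now give vertical lines. Process one good movie too, to check that registration leaves its numbers unchanged. Exclude any where focus is lost or the worm deforms or shrivels, regardless of the percentage you get.

Next time, use a thin pad, seal with VALAP, clip the slide down and let it settle for five minutes.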